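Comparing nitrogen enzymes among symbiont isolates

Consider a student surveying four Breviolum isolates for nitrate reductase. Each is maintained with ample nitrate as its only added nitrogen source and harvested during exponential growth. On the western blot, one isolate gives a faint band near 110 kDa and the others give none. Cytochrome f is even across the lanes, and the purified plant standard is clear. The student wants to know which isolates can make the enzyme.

This blot cannot settle the question. During steady growth on abundant nitrate, Symbiodiniaceae may hold nitrate reductase below the detection limit while still assimilating nitrate. Strong accumulation follows the return of nitrate after starvation, so the survey must create that transition.

For each isolate, reserve a replete sample and place at least three growing cultures in nitrogen-free medium for four days. Take a baseline sample, then divide each culture into portions receiving 500 μM nitrate, 500 μM ammonium or no nitrogen. Illuminate at about 150 μmol photons per square metre per second. Collect cells after three and six hours and extract without delay. Darkness, contaminating ammonium and time spent out of nitrate all weaken the band.

Express the background-corrected 110 kDa signal relative to cytochrome f, running purified enzyme and a known induced extract on each gel. A reproducible rise, with identity confirmed by peptide competition or mass spectrometry, shows that an isolate makes the protein. Because this schedule is established for few strains, pilot it for each isolate. Conclusions about assimilation require activity or isotope measurements.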